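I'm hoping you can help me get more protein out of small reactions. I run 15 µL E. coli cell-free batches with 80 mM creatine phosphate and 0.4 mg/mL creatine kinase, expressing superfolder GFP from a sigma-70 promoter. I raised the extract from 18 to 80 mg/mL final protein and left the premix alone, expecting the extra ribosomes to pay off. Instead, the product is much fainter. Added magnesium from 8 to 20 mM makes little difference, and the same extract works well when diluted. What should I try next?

Raise the nucleoside triphosphates (NTPs) first. Their optimum moves upward with extract concentration, so a premix that suits 18 mg/mL can cost you most of your yield at 80. Magnesium alone generally cannot rescue a reaction this dense.

1. Confirm the extract concentration with a protein assay, so that RNA is not counted.
2. Remake the premix without NTPs. Prepare a separate neutralized stock, with 1× defined as final concentrations of 1 mM ATP, 1 mM GTP, 0.67 mM CTP and 0.67 mM UTP.
3. Run 1×, 2× and 3× at both 18 and 80 mg/mL, in triplicate. Keep your creatine phosphate and kinase as they are, and begin with about 14 mM added magnesium. My first choice for the dense reaction is 2×. High NTPs will probably depress the dilute reaction, but that is no reason to drop them from the dense series.
4. If 3× clearly beats 2×, extend the series toward 6×.
5. Titrate magnesium again around the winning level. Each 1× brings about 3.3 mM of nucleotide that binds magnesium, while the extract carries in some magnesium of its own.
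6. Load unboiled samples on SDS-PAGE and measure the fluorescent GFP band against purified standards on the same gel. This separates the product from the extract's strong autofluorescence.
7. Repeat on separate days, checking that extra NTPs help at 80 mg/mL and that the optimum is higher there than at 18.

You can hope to regain much of the lost yield, but probably little beyond what your original reaction gave. If protein output is your only aim, 18 mg/mL may remain the economical choice.

The mechanism is unresolved, and the supporting evidence covers just one way of preparing extract, so let your own grid set the amounts. Run it afresh if you switch energy source.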